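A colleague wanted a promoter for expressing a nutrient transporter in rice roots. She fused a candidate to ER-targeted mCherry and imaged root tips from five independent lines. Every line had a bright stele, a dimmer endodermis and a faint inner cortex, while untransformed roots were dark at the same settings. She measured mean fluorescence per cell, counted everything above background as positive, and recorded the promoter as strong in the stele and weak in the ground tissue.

The weak domain is not yet established. This construct can also make free mCherry, which is small enough to cross plasmodesmata and light up nonexpressing neighbors. All five lines would share that behavior, and untransformed roots test only autofluorescence.

She should take thin, highly magnified confocal sections through the dim cells' nuclei, with exposure set for those cells, and score each layer separately. A network with a ring around a dark nucleus is ER signal and supports expression, unless inherited through division. A filled nucleus and cytoplasm indicate free protein. If that signal fades away from the ER-labeled stele, the cells are probably receiving it, although weak expression remains possible. Haze that disregards cell walls suggests optical spillover.

Her map should include only cells with clear ER signal. The evidence for this artifact comes from Arabidopsis roots and supplies no intensity cutoff, so she should check the boundary in rice with ER-targeted CFP under the same promoter. Loss of the outer signal at comparable sensitivity would point to a reporter artifact.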